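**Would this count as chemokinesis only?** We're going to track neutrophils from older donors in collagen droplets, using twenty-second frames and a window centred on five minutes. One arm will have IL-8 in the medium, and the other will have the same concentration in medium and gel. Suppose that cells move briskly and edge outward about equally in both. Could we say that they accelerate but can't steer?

**Best answer:** Your interpretation depends on a treated arm being incapable of the behaviour you're testing. When such a comparator is active after all, a real effect gets labelled background. In some leukaemia lines, the "inactive" compound PIR3.5 kills more cells than the inhibitor it controls for. Nobody knows why, but taking that as background wrongly makes the inhibitor's killing look nonspecific.

Your second arm may contain a directional cue. Neutrophils can drift outward in nominally uniform attractant, possibly because collagen adsorbs it, though cellular consumption or edge effects could contribute. Both arms might be steering, and you'd be reporting a defect that these donors don't have.

So no, equal additions don't establish a gradient-free control. Add IL-8-free droplets for each donor, and measure chemotaxis against their outward velocity, which should be near zero. Add gel-only IL-8 too, since cells that can steer should then move inward. Use your equal-concentration arm to calculate the speed increase over IL-8-free cells, and report its drift separately.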